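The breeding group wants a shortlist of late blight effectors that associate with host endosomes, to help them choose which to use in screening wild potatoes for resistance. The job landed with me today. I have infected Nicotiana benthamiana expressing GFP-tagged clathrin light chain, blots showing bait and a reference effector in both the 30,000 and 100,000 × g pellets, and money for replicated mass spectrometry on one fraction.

The shortlist depends on what goes onto the beads, so I will budget for detergent-free anti-GFP captures from the 30,000 × g pellet. Choosing the faster pellet because coated vesicles are tiny could leave real candidates undetected. Effectors mostly co-purify from the slower one, probably with larger endosomes still wearing clathrin, and my crude blots cannot reveal that. Few effectors have been examined, so before submitting I will capture both pellets from equal tissue and compare the eluted reference effector, in total and per unit of bait.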